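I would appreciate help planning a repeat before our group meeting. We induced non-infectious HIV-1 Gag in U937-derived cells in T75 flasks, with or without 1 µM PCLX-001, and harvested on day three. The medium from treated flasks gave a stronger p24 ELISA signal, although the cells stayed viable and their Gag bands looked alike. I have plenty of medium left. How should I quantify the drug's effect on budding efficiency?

The usual first move is to divide supernatant p24 by cellular Gag. Here that would suggest improved budding even if budding had stopped. Without myristoylation, Gag fails to assemble but apparently still exits in soluble form, which the ELISA also detects. Total p24 can climb about threefold while particles become undetectable.

Make the pellet your measure of release. Clear your remaining medium at 3,000 g for 10 minutes and keep a portion for total p24. Centrifuge the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C, and blot the same fraction of every pellet for Gag.

Report treated over matched vehicle separately for total, pelleted and cellular Gag. I expect these to be higher, lower and unchanged, respectively, indicating an assembly block.

In the repeat, confirm reduced clickable myristate analog incorporation and recheck viability. Include treated medium spiked with vehicle medium to show that you can recover particles. Also assay the layer above the cushion, since the soluble explanation is inferred and the rise is based on one engineered line.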